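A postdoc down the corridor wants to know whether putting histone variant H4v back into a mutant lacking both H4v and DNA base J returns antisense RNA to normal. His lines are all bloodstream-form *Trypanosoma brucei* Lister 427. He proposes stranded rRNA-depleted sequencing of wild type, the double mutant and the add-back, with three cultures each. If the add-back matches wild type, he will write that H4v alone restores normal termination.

That match would not support his conclusion, because the add-back still lacks J. In bloodstream-form Lister 427, J loss causes antisense peaks near termination sites that appear only in poly(A)-selected libraries. Depleted libraries reveal the broad, nearly twofold rise from H4v loss, so he needs them too.

He should divide each DNase-treated RNA between both stranded preparations, adding the single mutants as positive controls if available. He should then count antisense in 5 kb windows stepped by 1 kb, convert to reads per million mapped reads, and divide each line by wild type from the same preparation. Plotting against unit boundaries will separate local peaks from broad increases.

"How much can I trust the pair," he asks, "and what if both come out flat?"

Together they catch the J and H4v patterns in this background, but both measure accumulated RNA, so neither proves that polymerase stops properly. Flat positive controls call for troubleshooting the assay. If the controls respond and the add-back is flat, he should report no detectable antisense change and measure nascent RNA before making a termination claim.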